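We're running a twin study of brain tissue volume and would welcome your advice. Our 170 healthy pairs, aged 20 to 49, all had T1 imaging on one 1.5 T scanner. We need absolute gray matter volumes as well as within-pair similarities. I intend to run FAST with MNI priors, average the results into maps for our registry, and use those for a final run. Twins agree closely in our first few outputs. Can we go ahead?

A quick run could underestimate gray matter in both twins while showing excellent agreement between them. MNI priors can impose a similar bias on everyone, even if used just to start FAST, and your registry maps would inherit some of it.

Make those maps from segmentations that have never seen a prior. Run FAST that way on each bias-corrected, extracted brain in native space, and review the partial volume outputs. Divide participants into their twenties, thirties and forties. For each group, standardize gray matter intensity, rigidly align to MNI and average, then alternate progressively finer nonlinear registration with averaging until the template stabilizes. Transform the partial volume outputs accordingly and take each tissue's mean.

Now resegment every twin with the appropriate age group's maps, specifying `-A` and the registration in `-a`. Include `-P`, because the maps should guide both the start and the final assignment.

Reserve some whole pairs for manual labeling. Assess gray and white Dice scores and signed volume errors separately, including prior-free and MNI-seeded alternatives. The evidence is too limited to supply a correction factor for your existing outputs.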